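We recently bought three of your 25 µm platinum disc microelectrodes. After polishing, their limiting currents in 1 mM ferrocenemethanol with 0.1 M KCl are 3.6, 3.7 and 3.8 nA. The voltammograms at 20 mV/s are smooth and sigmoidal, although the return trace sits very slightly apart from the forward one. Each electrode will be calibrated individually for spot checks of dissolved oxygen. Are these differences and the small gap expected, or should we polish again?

Both are expected, and there is no need to polish again. A 25 µm disc should give about 3.7 to 3.8 nA in that solution at 25 °C, and your spread of roughly 3% either way fits small differences in disc radius. The slight gap comes from capacitive charging and the diffusion layer not quite reaching steady state.

For oxygen, choose a potential on the reduction plateau, typically near −0.6 V versus Ag/AgCl. Calibrate each electrode in air-saturated and nitrogen-purged solution at your sample's temperature and salinity, always reading at the same time after applying the potential.

Rinse with deionised water after use, and keep today's voltammograms for comparison. Repolish if the wave becomes drawn out or the plateau falls by about 10%.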